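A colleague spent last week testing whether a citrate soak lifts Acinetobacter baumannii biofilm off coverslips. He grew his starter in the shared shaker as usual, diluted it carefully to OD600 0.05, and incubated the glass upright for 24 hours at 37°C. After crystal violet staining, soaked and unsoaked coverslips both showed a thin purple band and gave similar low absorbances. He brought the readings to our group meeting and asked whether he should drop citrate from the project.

Dropping it would be premature, because his controls held too little biofilm to reveal much removal. His dilution was sound, but it could not undo the starter's time on the shaker. At the same starting OD, A. baumannii precultured statically produces far more biomass on glass over the following day.

He should repeat the work from a fresh colony in low-salt LB, left standing at 37°C for about 24 hours. He should mix only when ready to measure OD600, then dilute to 0.05 and inoculate without delay or further shaken growth. That change comes ahead of trying another isolate or a longer incubation.

Nobody can promise how much his strain will gain. He can find out by setting at least three independent standing cultures against three shaken ones of the same age and taking the ratio of their blank-subtracted biofilm readings. If variation is small compared with the removal he cares about, he can retest citrate, drawing soaked and control coverslips from the same standing starters. The old readings should stay out of that comparison.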